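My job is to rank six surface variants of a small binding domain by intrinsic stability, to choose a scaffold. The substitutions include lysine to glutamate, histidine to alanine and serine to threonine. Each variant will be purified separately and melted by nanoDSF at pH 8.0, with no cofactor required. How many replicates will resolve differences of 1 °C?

Replicates from one tube share everything in that tube. If a preparation contains an unnoticed partner that stabilises the fold, every capillary inherits the same offset, and averaging only makes me more confident of it.

A candidate here is trace metal. Histidines and carboxylates can gather it at pH 8.0, and my variants differ in exactly those residues. Separate purifications may also supply different amounts. The alanine variant could look fragile merely because it holds less zinc, while the winner could owe its place to contamination. I don't know that this will occur, or how large it would be, so I need to measure it before counting replicates.

These domains needn't be metalloproteins for stray metal to raise their melting temperatures. I'll split every stock and give one half, and the buffer, an hour with about 50 mg/mL of washed, pH-equilibrated Chelex. With the resin removed and pH and concentration matched, triplicates of both halves come to 36 capillaries. Wherever treatment lowers Tm by clearly more than the scatter, I'll test 1 mM EDTA, which should give a similar value, and one equivalent of zinc added to treated protein, which should raise it again if zinc is responsible. I'll rank the treated values, and add replicates if their scatter obscures a degree.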